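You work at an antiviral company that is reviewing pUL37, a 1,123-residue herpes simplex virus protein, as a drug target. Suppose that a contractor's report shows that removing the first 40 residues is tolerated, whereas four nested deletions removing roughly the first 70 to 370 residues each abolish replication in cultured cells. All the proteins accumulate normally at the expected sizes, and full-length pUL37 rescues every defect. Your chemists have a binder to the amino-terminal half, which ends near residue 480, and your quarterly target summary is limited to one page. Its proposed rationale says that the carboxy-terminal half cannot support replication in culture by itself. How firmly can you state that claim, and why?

Start by separating what was tested from what the summary says. The contractor tested proteins missing up to about 370 residues. The carboxy-terminal half alone would lack about 480, and nobody has tested that. It is tempting to reason that if removing some sequence stops replication, removing more must do so too, but that holds only if the failures come from losing something indispensable.

Several ordinary explanations can be set aside. Normal accumulation at the expected sizes argues against degradation or failed expression. Rescue by full-length pUL37 shows that the defects trace to this protein rather than to a stray mutation elsewhere. Tolerance of the 40-residue deletion shows that the extreme end is dispensable.

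None of those controls shows that the shortened proteins fold properly, however. Every lethal deletion leaves a piece of the amino-terminal half attached, at least 110 residues or so. If that half folds as a unit, cutting into it could leave a broken remnant that obstructs the rest of its own molecule or sends it to the wrong place. Such a protein could accumulate normally and still be rescued by an intact copy. Removing the whole region cleanly might then restore some replication. Four nested deletions do not exclude this, because all four could share the same flaw.

This matters for your chemists because a region that is sensitive to damage is not necessarily one the virus needs. Equally, a binder could still inhibit through a dispensable region, so the uncertainty does not condemn the compound.

Treat the claim as an untested inference, with a real risk of being wrong. Write: "Amino-terminal deletions of roughly 70 to 370 residues abolish replication in culture; whether the carboxy-terminal half alone supports replication has not been tested." You can be confident in that wording.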